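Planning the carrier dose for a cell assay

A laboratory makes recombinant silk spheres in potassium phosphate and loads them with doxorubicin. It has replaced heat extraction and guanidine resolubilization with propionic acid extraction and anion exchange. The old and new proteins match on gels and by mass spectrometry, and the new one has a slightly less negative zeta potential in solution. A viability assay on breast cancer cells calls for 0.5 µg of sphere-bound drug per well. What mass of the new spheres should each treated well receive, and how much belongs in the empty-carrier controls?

Both amounts depend on loading, which must be measured on the new spheres. The solution readings suggest weaker binding of cationic doxorubicin, but the charge ranking can reverse during assembly. Acid-extracted silk that skips guanidine can form spheres about twice as negative, carrying between one and a half and two times as much drug. Reusing the old loading value could overdose the wells, and adding extra spheres would enlarge the error.

First, compare the stocks by circular dichroism, both at about 1 mg/ml, since dilution increases disorder. Extra beta-sheet may alter packing and expose different residues. Gels and mass spectra miss this difference, and spectra of finished spheres can hide it.

Second, make spheres from both stocks together, mixing one volume of silk with ten of 2 M potassium phosphate at pH 8. Wash them, measure zeta potential in 10 mM NaCl, and examine them by electron microscopy. Provisionally expect more negative, porous spheres to carry more.

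Third, incubate 1 mg of spheres overnight in 1 ml of aqueous doxorubicin at 25 µg/ml, and calculate:

Loading = (initial concentration − supernatant concentration) × volume / sphere mass.

Run net-neutral rhodamine B alongside. A gain for doxorubicin alone points toward electrostatics.

Finally, divide 0.5 µg by the loading in µg/mg to obtain the milligrams of spheres per well. Give the controls an equal mass of empty spheres from the same preparation. Measure release separately, because bound drug is not necessarily available to cells.

If the assay needs smaller, smooth particles, precipitate the stock with 20% ammonium sulfate, redissolve it in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris at pH 7.5. The effect on charge and loading is unknown, so remeasure both before calculating doses. Evidence for the loading advantage itself is preliminary, and your own measurement should decide.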